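A phase-locking score is meant to tell how faithfully a neuron follows rhythmic stimulation. It treats each spike's timing as an arrow on a clock face and averages the arrows. During cerebellar stimulation, many thalamic neurons fire at two opposite points in the cycle, so their arrows cancel and they appear unresponsive.

Raman spectroscopy detects antibiotic action through light scattered by bacteria. Near the inhibitory dose of some drugs, one cell's spectrum shifts one way, another's shifts the opposite way, and a third stays put. Their mean suggests resistance. In both cases, strong responses disappear when unlike parts are merged.

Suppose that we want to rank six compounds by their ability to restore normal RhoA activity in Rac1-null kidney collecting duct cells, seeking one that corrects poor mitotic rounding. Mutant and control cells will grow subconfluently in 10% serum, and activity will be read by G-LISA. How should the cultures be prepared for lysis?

A lysate also merges unlike parts, namely the phases of the cell cycle. Here the normal phases dilute the abnormal one, as unchanged bacteria dilute the responders. Untreated mutants would resemble controls, leaving a useful compound almost nothing to correct. Spikes and spectra can be separated after recording, but these cells must be separated before lysis.

The excess RhoA activity in this mutant appears in G2, so rank the compounds in G2-synchronized cultures. Start with 9 µM RO-3306 for 16–20 hours, and run asynchronous and double-thymidine G1/S cultures alongside. Check by DNA content that no compound alters the enrichment. Lyse on ice as the block ends, and compare each treatment with vehicle-treated mutants and controls in the same phase.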